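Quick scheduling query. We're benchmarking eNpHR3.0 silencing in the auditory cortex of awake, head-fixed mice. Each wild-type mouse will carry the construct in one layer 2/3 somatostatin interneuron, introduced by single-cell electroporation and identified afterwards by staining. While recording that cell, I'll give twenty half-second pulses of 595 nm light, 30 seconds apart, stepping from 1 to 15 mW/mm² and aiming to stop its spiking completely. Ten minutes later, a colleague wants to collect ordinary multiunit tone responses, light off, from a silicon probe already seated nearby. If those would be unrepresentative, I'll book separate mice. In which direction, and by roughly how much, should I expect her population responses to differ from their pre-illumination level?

The total exposure is twenty pulses of half a second, or ten seconds of light over roughly ten minutes, a duty cycle below 2%. For the later tone responses to shift, something must both reach the population sampled by the probe and persist for ten minutes. The candidates are the opsin, the circuit around the silenced cell, and the light itself.

Halorhodopsin pumps chloride inward, which can make the GABA-A reversal potential more positive and promote rebound firing. That load clears over seconds to tens of seconds, so much of it dissipates between pulses and essentially none remains at ten minutes. It is also confined to one neuron. A somatostatin interneuron contacts many nearby pyramidal cells, but each of these receives inhibition from many other interneurons. Any disinhibition should therefore be slight even during a pulse, and twenty brief episodes offer little drive for lasting population plasticity.

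Light reaches more tissue than the construct does. However, 15 mW/mm² at 595 nm for half a second should produce at most a fraction of a degree of warming with ordinary illumination geometry, and that heat disperses within seconds. Photoelectric artifacts on the silicon probe end with the light. The mouse may see the flashes, but the resulting arousal should also fade well within the interval.

Responses in an awake animal can still wander with movement, alertness and electrode drift. Those fluctuations would occur in separate mice too, and the probe is already seated, so no fresh insertion disturbs the tissue between measurements.

The expected change caused by the silencing protocol is effectively zero, with no systematic direction and any difference lying within ordinary recording variability. Confidence in this forecast is high. The tone responses can be collected in the same mice after ten minutes, as scheduled.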